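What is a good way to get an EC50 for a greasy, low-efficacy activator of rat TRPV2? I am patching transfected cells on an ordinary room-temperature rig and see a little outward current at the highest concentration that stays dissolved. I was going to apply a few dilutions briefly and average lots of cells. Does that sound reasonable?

Averaging cannot rescue responses that never reach steady state. First sensitize the channels with a single heat ramp to about 60 °C, with no agonist present. Then keep the perfusate at 42 °C, take a baseline to subtract, and step up through your dilutions, letting each response flatten. You need both stages: warming alone leaves currents tiny, while priming alone can leave them creeping upward for minutes, which distorts the fit. This has little testing across agonists, so verify your plateaus. Report an apparent EC50 for heat-primed channels at 42 °C.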